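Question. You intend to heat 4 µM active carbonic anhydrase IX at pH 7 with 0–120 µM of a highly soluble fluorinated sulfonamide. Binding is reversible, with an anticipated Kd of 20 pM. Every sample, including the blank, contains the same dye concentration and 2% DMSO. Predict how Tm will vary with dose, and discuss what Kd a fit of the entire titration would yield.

Model answer. Solvent effects on melting are the obvious concern, but DMSO is constant and cannot create a dose trend.

What matters is the combination of extreme affinity and limited time. A complex that outlasts the heating step may escape equilibrium, so that its melting no longer reflects the surrounding ligand concentration. A model that assumes otherwise will misjudge affinity.

Thus, although theory predicts a continuing rise, Tm may climb until 4 µM and then remain constant. Slow dissociation is a plausible but untested cause. At fixed Tm, inferred Kd scales with free ligand, so including the plateau would give too large a value.

I would sample closely from 2 to 8 µM. Given a plateau from 1:1, I would fit the ligand-depletion equation through just the ligand-free and first saturated Tm values. I would then reduce affinity by moving to pH 5, with the corresponding unfolding parameters, and remove the protonation contributions of sulfonamide and zinc-bound water from both results. Intrinsic Kd values within about twofold would support the anchored estimate, without proving its absolute accuracy.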